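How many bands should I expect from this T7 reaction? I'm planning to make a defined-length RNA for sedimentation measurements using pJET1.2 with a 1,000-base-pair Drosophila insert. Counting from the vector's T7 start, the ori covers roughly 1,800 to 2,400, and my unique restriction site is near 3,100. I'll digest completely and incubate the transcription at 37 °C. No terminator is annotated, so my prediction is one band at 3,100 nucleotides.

Expect two: your 3,100-nucleotide run-off and a shorter RNA somewhere between 1,800 and 2,400. On a pJET1.2 derivative linearized past the origin, roughly half of the T7 transcripts end inside the origin. Complete digestion won't prevent it, and the absence of an annotated terminator doesn't rule it out.

The DNA in that region sets the endpoint, which moves if the region is moved. A terminator-like sequence may release the polymerase, or, less likely, the RNA may be cleaved there. Keeping the origin out of the transcribed stretch avoids the site in either case.

Here is what I would do.

1. Ask whether an RNA under 1,800 nucleotides would suit your measurement. If so, end the template before the origin's near edge, using a restriction cut or reverse primer. It is fine for the origin to remain elsewhere on fully cut DNA.
2. If you want to keep the long design, cut three separate samples: just before 1,800, at 3,100, and at another site beyond 2,400.
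3. Transcribe all three side by side, treat with DNase, and compare them on a denaturing gel with an RNA ladder.
4. Look for an identical short band from the two longer templates, sized to end within the origin. If the early cut replaces it with a slightly shorter run-off, that points to the origin. If your intended template gives only run-off under your conditions, no change is needed.
5. If the origin is responsible and you need 3,100 nucleotides, first try adding enough insert to end the template before it. About 2,100 extra base pairs would let you cut right after the insert. You could also switch to an origin-free template.
6. Run the redesigned RNA on a gel as well, because new DNA can contain stops of its own.

If you can't change the construct, gel-purify the 3,100-nucleotide band and use that for sedimentation.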